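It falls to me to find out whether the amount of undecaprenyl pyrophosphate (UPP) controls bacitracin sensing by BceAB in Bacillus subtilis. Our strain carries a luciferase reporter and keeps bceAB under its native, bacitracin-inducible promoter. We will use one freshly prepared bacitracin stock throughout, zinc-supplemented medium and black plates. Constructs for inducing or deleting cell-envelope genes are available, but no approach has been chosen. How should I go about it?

Variable bacitracin potency would be most people's concern, but a single fresh stock takes care of that comparison.

The harder matter is that I can only reach UPP indirectly, through its enzymes. Whenever the handle on a variable is attached to other processes as well, a changed readout may come from any of them. If I induced the phosphatase BcrC and saw less light, I might announce target dependence when I had merely made the cells less responsive overall.

Overproducing that enzyme can remove half the output nonspecifically, with growth and viability intact. No cause is established, and other groups' findings are mixed, so I'll check it here and won't interpret brightness alone.

Target abundance should set the half-maximal dose (EC50), and raising UPP may expose that better than lowering it. I'll compare the parent, the overproducer, a bcrC deletion and its complemented derivative. Each gets a full subinhibitory series with a zero-drug well, read as luminescence per OD at about 30 minutes. After inspecting raw plateaus, I'll normalise each strain separately and test whether the curves need different EC50 values. Because BceAB drives its own production, I'll confirm any shift with bceAB under an independent promoter. I'll accept UPP dependence if deletion lowers the bacitracin EC50, complementation restores it, and neither mersacidin through BceAB nor nisin through PsdAB shows the shift.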